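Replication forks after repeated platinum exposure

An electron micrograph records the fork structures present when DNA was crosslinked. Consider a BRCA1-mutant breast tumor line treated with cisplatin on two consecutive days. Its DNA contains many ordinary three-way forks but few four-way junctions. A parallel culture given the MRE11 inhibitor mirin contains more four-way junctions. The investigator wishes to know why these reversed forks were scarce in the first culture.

The inhibitor cannot answer this alone. Besides protecting regressed arms, mirin suppresses detectable gaps behind forks and, on limited evidence, may redirect repriming forks toward reversal. Rescue can thus follow either degradation or infrequent formation.

Two measurements separate these explanations. Assess degradation with DNA fibers under identical treatments, and count reversal without mirin in BRCA1-complemented cells after one dose and after two. Shortened tracts that mirin restores indicate degradation. Intact tracts with additional internal gaps, alongside reduced reversal in twice-dosed complemented cells, indicate that fewer forks reversed.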